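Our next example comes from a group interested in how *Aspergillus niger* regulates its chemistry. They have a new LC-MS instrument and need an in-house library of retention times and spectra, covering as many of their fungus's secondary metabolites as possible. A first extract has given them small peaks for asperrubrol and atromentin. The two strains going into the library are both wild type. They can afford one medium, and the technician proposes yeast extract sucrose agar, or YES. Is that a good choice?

Yes, it is. You may remember that this medium causes trouble when we compare a laeA mutant with its parent. On YES, the mutant goes on making asperrubrol, atromentin and JBIR86, so we miss a requirement for LaeA that would be plain on Czapek yeast autolysate agar.

But look at what is on these plates. Both strains are wild type, and the job is to collect spectra. With no regulator missing, there is no mutant phenotype for the medium to conceal. Abundant production is exactly what these people need.

So they go ahead as the technician suggests. They inoculate YES and leave the plates for seven days in a dark incubator at 25 °C. They cut three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol. They evaporate the solvent, take the residue up in methanol and inject it, along with an extract of uninoculated agar to identify peaks from the medium. Each fungal compound then enters the library with its retention time, its spectrum and the growth conditions.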